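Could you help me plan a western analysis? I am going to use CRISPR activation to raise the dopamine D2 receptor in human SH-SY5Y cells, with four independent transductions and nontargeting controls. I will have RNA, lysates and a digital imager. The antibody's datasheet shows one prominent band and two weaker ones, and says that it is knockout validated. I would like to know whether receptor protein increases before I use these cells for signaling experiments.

Plan on three measurements per lane, one for each band. The prominent band need not be the one that responds. That is known for Cnr1 activation in mouse neurons, where the Immunogenes CB1 antibody shows a faint 45 kDa band rising about two- to fivefold beside a dominant 33 kDa band with no clear change. Results there vary from lab to lab, and the pattern is not established for your receptor, but checking your own bands takes very little extra work. Knockout validation does not settle the matter, because it shows that a band depends on the gene without guaranteeing that it follows increased expression.

Here is how I would proceed.

1. Start with qPCR, and go on to protein once DRD2 mRNA is clearly higher than in controls.
2. Make a twofold dilution series of one control and one activated lysate. Plot signal against load for all three bands and β-actin, and choose settings that put each on the straight part of its curve. An overloaded band can seem steady when it has changed.
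3. Run all four pairs, and take a separate background-subtracted intensity for every band. Lumping them together would let a large constant signal swamp a small responsive one. Sum them for total receptor only if all three are confirmed as D2 and detected comparably.
4. For each band, compute fold change = (band/actin in the sample) ÷ (mean band/actin in controls).
5. Tabulate all three fold changes by apparent mass, with their spread across transductions, and keep any unchanged bands in the table.

If the bands rise in step, quantify them in the ordinary way and begin your signaling work. If nothing rises, try a different antibody before deciding that the protein is unchanged. If just one rises, test the cells with a second antibody or a D2 agonist response, and go ahead when that confirms the increase.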